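A seawater analyst would naturally expect two pooled extracts to give more signal than one. I read that with surfactant dye assays, pooling lets negatively charged molecules mask positively charged ones, probably by binding them. The extracts have to be assayed apart.

My Nanopore reading has a similar twist. Pipetting more DNA extract to meet the recommended input can spoil a sequencing library, reportedly because one elution buffer inhibits preparation. Azide is only a suspect. Each time, reaching for more target also delivers something unhelpful.

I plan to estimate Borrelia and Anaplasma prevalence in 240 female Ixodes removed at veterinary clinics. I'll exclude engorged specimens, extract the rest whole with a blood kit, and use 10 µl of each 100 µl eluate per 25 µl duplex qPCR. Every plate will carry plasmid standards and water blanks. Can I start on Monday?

I too am loading generously while relying on clean controls, which escape whatever suppresses the samples. My eluate is the equivalent of that extra extract, and my polymerase reaction is what it could spoil. I would underestimate prevalence with perfect standards on every plate.

Excluding engorged ticks won't protect me. Flat ticks from hosts can inhibit despite the kit, and the sign is total loss of a target in certain extracts, with ordinary Cq values elsewhere. Published experience is mixed, so I need my own check.

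Monday goes to validation instead. I'll find 40–50 negative extracts covering all my host species, spike both targets into the mix, and run 2, 5 and 10 µl beside a spike-only control. I'll count missing signals for each target. If 2 µl gives none, I'll survey at that volume in duplicate; otherwise I'll go lower.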